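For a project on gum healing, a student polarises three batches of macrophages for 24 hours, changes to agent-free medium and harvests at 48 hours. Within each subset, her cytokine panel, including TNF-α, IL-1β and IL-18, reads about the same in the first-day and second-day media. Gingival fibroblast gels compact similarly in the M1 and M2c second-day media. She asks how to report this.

**1. When can a medium change conceal a subset difference?**
It can do so when the distinguishing cytokines are released early, leave with the old medium and are not replenished.

**2. Has that happened here?**
No. Her panel shows that the second-day media retain the first-day concentrations, so the gels received those cytokines. Rebuilding the early medium from recombinant proteins is unnecessary.

**3. How should she proceed?**
She should compare compaction as usual, treating batches as replicates, and report no detected difference under these conditions, with a confidence interval.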